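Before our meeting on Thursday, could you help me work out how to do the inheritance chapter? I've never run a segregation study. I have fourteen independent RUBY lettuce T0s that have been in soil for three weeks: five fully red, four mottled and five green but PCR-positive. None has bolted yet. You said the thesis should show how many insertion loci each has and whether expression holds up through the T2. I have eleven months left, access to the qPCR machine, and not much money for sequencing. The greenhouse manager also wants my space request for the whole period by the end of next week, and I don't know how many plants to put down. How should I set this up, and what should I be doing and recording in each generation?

Self all fourteen, count loci from T1 segregation, and test stability in T2 seedlings. Allow about four months per seed crop, which leaves time to write.

Now, photograph each T0 and estimate copy number by qPCR against a single-copy gene. Encourage bolting with 16-hour days at around 25°C, bag before flowering, and record each plant's seed yield.

Start staggered wild-type sowings this week, since even vigorous deep red plants may set only 0 to 50 selfed seeds, probably through male sterility. From first flowering, wipe wild-type pollen onto your five reds' stigmas, tag those heads and harvest them separately. Let others self.

Sow up to 100 T1 seeds per line at 20°C, recording germination and red, mottled and green counts. Use chi-square to test 3:1 (one locus, possibly with several copies) and 15:1 (two). For crosses, test 1:1 and 3:1 respectively, using 40 to 50 seedlings. PCR the green seedlings to distinguish silencing from absence, and genotype about 48 from any entirely green family. Too few carriers suggests a chimeric T0 or poor transmission.

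Choose six lines, preferably single-locus and including a mottled one, and self twelve carriers each, also crossing deep reds. These may yield no homozygotes, but hemizygotes will do. Score 40 T2 seedlings per parent, again genotyping greens. Families containing only carriers identify homozygous parents. Save T1 seed so you can compare generations side by side, measuring extract absorbance at 538 nm and allowing for zygosity. You won't need sequencing.

Request space for 30 pots including pollen donors through month four, 90 two-litre pots including wild types for months four to nine (about 9 square metres), and ten seedling trays around month four, rising to twenty for months eight to eleven.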